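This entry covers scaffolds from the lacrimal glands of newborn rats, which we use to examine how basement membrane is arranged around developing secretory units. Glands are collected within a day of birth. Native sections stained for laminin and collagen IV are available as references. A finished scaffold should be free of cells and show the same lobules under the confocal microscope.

Reinforce the matrix before extracting cells. Newborn matrix can cave in once emptied, so merely diluting the alkali may fail. Agitate at every stage, and rinse with ultrapure water after each treatment.

1. Immerse fresh, intact glands in newly made 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, for five minutes at room temperature. This carbodiimide crosslinks matrix while cells maintain its shape, and probably spares their interiors. Exclude Tris and EDTA, which compete.
2. Extract lipids in acetone for two hours, changing it midway. Acetone disrupts membranes, so it must follow EDC.
3. Dissolve cells in 10 mM NaOH for roughly 20 minutes, stopping at full transparency to limit damage.
4. Remove DNA with about 500 U of DNase I for two hours at 37°C.
5. Wash out debris for three days in PBS with penicillin and streptomycin.
6. Compare lobules and basement membranes with native glands and scaffolds lacking EDC, because these conditions rest on qualitative mouse pancreas imaging. Choose the lightest crosslinking that preserves shape while letting nuclei, cytoplasm and E-cadherin clear.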